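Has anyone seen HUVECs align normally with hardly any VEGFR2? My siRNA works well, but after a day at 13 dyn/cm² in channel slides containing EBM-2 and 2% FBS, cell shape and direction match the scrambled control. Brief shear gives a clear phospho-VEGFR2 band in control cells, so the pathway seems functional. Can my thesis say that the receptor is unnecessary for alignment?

You can say so only for that medium. EBM-2 with 2% serum permits VEGFR2 phosphorylation without making alignment or elongation depend on it. In M199, supplemented or not, silencing the receptor impairs both.

Run scrambled and VEGFR2 siRNA side by side in each base, using 2% FBS, matched donors and 15 dyn/cm². Change medium four hours before starting the pump. Add Tie-2 siRNA as a positive control, since both media require Tie-2. Base your claim on the medium-by-siRNA interaction, because this difference has not been widely replicated.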